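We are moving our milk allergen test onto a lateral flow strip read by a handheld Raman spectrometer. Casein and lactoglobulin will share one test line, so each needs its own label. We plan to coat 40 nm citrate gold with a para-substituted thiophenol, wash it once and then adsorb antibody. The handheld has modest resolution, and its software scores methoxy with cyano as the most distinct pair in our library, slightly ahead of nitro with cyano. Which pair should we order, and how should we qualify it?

Order nitro and cyano. The software scores spectra, but your labels must first survive a wash with only their charge keeping them apart. Thiol binding removes citrate, and the charge that remains follows the substituent's Hammett constant, σp. Methoxy (−0.27) donates electrons, and being polar will not protect it. You could lose most of that label in the centrifuge, and clumps run poorly through a membrane.

Restrict the library to strongly positive σp values, meaning nitro (0.78), cyano (0.66) and trifluoromethyl (0.54), and let spectral separation decide within that group. The nitro and cyano bands lie nearly 900 cm⁻¹ apart, which is ample for a handheld, provided its range reaches 2225 cm⁻¹.

To qualify them, coat small portions for five minutes with about 4 µM reporter in 2 mm-scale borate buffer, specifically 2 mM at pH 8.5. Pellet and resuspend them beside an uncoated portion. Accept red suspensions that retain the control's plasmon absorbance, and reject any with violet colour or black sediment.

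The ranking rests on limited evidence from 60 nm gold, so complete this check on your 40 nm stock before making strips.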